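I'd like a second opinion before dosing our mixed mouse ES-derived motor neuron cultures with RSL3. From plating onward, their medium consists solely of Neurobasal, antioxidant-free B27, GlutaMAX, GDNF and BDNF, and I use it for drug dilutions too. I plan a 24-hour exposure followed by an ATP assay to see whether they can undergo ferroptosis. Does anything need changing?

Your plan works as written. Survival after RSL3 can mislead when the medium contains β-mercaptoethanol, which protects such cultures, although labs' results differ and anyone using it should compare curves with and without it. Your recipe has none, so there is nothing to withdraw.

Dilute RSL3 twofold from 2 µM to below 1 nM. Include vehicle, cell-free blanks and RSL3 plus 1 µM ferrostatin-1. Subtract the blank, normalize to vehicle, and read killing that ferrostatin-1 prevents as evidence of ferroptosis. Go ahead in your current medium.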